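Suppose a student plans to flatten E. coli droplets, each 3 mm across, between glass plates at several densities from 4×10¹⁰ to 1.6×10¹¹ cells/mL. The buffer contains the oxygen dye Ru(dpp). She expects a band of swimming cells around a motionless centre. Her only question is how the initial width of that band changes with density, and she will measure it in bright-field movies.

Most people would simply measure from the droplet's edge to where swimming stops, and here that is right. A crowded, anoxic centre causes trouble when dye brightness is converted to oxygen, because it dims and reads as oxygenated. These widths come from bright-field movies, so dye intensity never enters the result.

She should mark both boundaries as soon as the centre forms, average their separation along several radii, and repeat for each droplet. Quadrupling the density should roughly halve the width. She can plot those widths directly against density.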